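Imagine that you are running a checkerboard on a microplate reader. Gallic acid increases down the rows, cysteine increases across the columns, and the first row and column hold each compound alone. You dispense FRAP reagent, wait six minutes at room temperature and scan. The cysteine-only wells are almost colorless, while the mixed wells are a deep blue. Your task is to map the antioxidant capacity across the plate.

You may want to call that synergy, but a well suffers from the same assay bias as a cuvette. Where thiol outnumbers phenol two to one, expect about twice the summed signal. With caffeic acid, it could be nearly five times. Could you calculate it away by giving each thiol an electron or two for recycling the phenol? You would probably undercorrect, and the mechanism is unproven anyway.

So run two more plates. On the first, get your totals with CUPRAC, whose responses add. Use two volumes of sample and one each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, reading at 450 nm after half an hour.

On the second, isolate the phenol by giving each well 2.5 moles of mercury(II) acetate per mole of cysteine ahead of the FRAP reagent. That plate is highly toxic and goes into hazardous waste. Our numbers come from only a few compounds, so check your own wells for clarity, unchanged blanks and agreement with phenol-only controls within about 10%.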